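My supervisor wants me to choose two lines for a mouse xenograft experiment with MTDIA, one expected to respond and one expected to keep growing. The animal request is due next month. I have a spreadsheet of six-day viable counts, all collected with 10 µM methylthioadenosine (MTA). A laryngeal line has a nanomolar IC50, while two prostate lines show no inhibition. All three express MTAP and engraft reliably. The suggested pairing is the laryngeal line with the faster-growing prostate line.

Both flat curves come from prostate cells that were treated for only six days. Prostate cells produce a lot of polyamines and can respond slowly to MTAP inhibition, with IC50s falling a thousandfold or more into the nanomolar range by day 12. The laryngeal result tells me nothing about their timing. Over weeks of dosing, my supposed negative comparator might respond too, and we would have wasted the animals.

Before choosing, I need to do the following.

1. I'll schedule at least 12 days of treatment for all three lines. This matters most.
2. I'll cross a broad MTDIA series, beginning near 1 nM, with 0, 10 and 20 µM MTA, each with an inhibitor-free control. The cells' own MTA escapes into the medium, and even 10 µM can miss sensitivity that 20 µM reveals.
3. I'll replace medium and both compounds every 48 hours. Every fourth day, I'll count viable cells in a small sample and move the remainder to larger vessels so that controls keep dividing.
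4. For days 4, 8 and 12, I'll correct totals for the cells removed and divide each by its matching MTA-only total. The dose giving 0.5 is the absolute IC50.
5. I'll keep going if the IC50 is still falling, and repeat anything inconsistent, since midcourse readings can jump around.
6. I'll put the duration and MTA concentration beside every IC50 in the animal request.

A day-4 blot might show MTAP rising, which could explain a lag. That link is only correlative, so I won't select on it. The 12-day figure also rests on few lines, with little animal confirmation, so I need to see our own values settle.

A prostate line gets the comparator slot only if it stays flat throughout. If both respond, I have two more treatment candidates and must look elsewhere for a comparator.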